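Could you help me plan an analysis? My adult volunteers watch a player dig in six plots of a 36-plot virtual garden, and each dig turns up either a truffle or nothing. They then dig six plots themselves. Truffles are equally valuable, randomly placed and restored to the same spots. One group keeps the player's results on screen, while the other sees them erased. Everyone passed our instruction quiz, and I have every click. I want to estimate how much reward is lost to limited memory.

Clicks like these arise from both what people retain and what they try to do. Erasing the display can lead a minority of adults to retrace every dig, empty ones included, even after practice and a passed quiz. They have retained every location, yet in a group mean they look forgetful.

So classify individuals first. Set aside demonstrations where every dig succeeded, since copying those is optimal. Call someone a habitual copier if they match the whole set on at least half the remaining rounds. Try neighbouring cutoffs, and compare prevalence between groups.

Next, count each person's skipped truffles (M) and repeated empty digs (F). Expected reward lost is (1−p)M + pF, where p is the chance that an undemonstrated plot pays. Report the group difference with and without copiers. If it mostly vanishes, the gap points to that subgroup, although this is descriptive because erasure affects who copies.

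Clicks cannot tell you why they copy. Test recall of places and outcomes separately, and ask what they were aiming for.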